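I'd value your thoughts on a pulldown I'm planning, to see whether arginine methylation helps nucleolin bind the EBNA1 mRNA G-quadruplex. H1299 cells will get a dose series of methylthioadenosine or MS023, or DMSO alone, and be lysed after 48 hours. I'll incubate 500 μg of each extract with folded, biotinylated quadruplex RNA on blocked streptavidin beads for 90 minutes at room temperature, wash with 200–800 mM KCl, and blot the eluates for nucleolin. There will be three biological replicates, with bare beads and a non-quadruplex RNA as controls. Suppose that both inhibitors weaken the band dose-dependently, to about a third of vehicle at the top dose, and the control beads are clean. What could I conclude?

The first consideration is whether 48 hours allows enough methylation to be lost. Arginine methylation is fairly stable, so inhibition mainly affects newly made nucleolin. With H1299 cells doubling roughly daily, about a quarter of the final pool would predate treatment, somewhat more if growth slows and less with turnover. A residual band of one third fits that timescale.

Bead capacity could also matter. As a rough estimate, 500 μg of extract contains 0.5–2.5 μg of nucleolin, or about 5–30 pmol, against typically tens to hundreds of picomoles of bait. Limiting bait would tend to conceal a modest affinity difference, so saturation is a poor explanation for a graded decline. The high-salt washes do mean that the band reflects stably retained protein and cannot be converted into an affinity.

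Finally, the drugs might lower nucleolin abundance. Explaining the result would require about a threefold fall relative to total protein. That is unlikely for such an abundant, long-lived protein at tolerated doses, and blotting the inputs alongside the eluates would confirm it.

With comparable inputs, the result would support the conclusion that arginine methylation promotes nucleolin's association with the EBNA1 quadruplex in extracts. MS023 implicates type I protein arginine methyltransferases, while the less specific methylthioadenosine provides corroboration. Nucleolin's RGG region is the likeliest target, although showing that its own methyl groups are responsible, as opposed to those on a partner or competitor, would require purified methylated and unmethylated protein.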